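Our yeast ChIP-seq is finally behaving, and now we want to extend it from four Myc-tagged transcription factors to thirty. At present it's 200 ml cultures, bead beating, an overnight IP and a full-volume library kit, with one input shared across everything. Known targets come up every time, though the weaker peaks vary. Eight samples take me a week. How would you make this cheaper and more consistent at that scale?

I'd move to 50 ml cultures, magnetic bead IPs in a 96-well plate and reduced-volume libraries. Keep the overnight IP, since it works and costs no hands-on time. Batches of 24 to 32 a week are realistic, so thirty factors in triplicate with controls would take about four or five runs.

Consistency mostly comes from the early steps. Harvest at an OD600 of 0.6 to 0.8, time fixation exactly as you do now, and freeze washed pellets so that growth is separate from processing. Use a multi-tube bead beater, shear at constant volume and cell number, and buy one lot of anti-Myc. Around 2 µg with 20 µl of protein G beads is a sensible start. Spread each factor's replicates across batches, and include an aliquot from one large reference chromatin prep in every run.

Libraries are the main saving. Most ligation kits work at half volume, provided you dilute the adapter to suit the input. Use unique dual indexes and aim for 3 to 5 million reads each. On-bead tagmentation is faster, and cheaper still if you have inexpensive Tn5, but takes some optimizing.

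Put some of the savings into an untagged strain in every batch. Highly transcribed genes and tRNA genes appear in many unrelated yeast ChIPs, input doesn't correct for that, and they may account for some of your variable weak peaks. Others will be real sites near the calling threshold, so require enrichment over untagged in at least two of three replicates. One input per batch and growth condition is enough.

Before scaling up, run your four existing factors in duplicate in the new format and compare peak recovery and duplication with your current data. If the weakest suffers, use 100 to 200 ml for low-abundance factors. Also check each new strain by western and look up when its factor is active, since some, such as Gcn4 and Pho4, bind little without induction.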